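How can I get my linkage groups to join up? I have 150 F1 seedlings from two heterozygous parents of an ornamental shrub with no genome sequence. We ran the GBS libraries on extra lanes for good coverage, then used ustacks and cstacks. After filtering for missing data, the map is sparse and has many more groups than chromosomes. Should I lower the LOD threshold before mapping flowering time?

Those extra lanes going into cstacks are what stands out. That program can silently discard most shared tags, with deep ones especially at risk, so your gaps may have arisen before mapping. Lowering LOD cannot restore markers and invites false joins.

Rebuild the markers first. Export every seedling's ustacks consensuses under unique names containing the seedling ID, and combine them in a FASTQ with identical high qualities. Cluster that using `ustacks -m 1 -M 2 -N 4`, since each record stands for a locus. Keep tags found in at least 75 different seedlings.

Next, blastn the tags against each other and leave one per group matching at 98% or better. This matters greatly in your cross, because alleles on separate references turn informative heterozygotes into apparent homozygotes. Realign with Bowtie 2, call with GATK at about eight reads per genotype, and remap.

Experience is confined to a few plant datasets on older Stacks versions, so check that your previous shared tags nearly all survive. If heterozygotes exceed Mendelian expectations, try stricter mismatch and identity settings to separate paralogs.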